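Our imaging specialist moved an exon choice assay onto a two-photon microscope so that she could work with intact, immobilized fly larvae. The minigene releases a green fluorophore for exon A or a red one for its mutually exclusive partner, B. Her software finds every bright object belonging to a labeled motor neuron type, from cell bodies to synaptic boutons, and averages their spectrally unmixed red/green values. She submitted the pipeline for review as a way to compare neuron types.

The averaging step needs to change. Motor terminals can report a stronger bias toward the dominant exon than their own somata, even when the fluorophores are free to diffuse. A neuron type that contributes more boutons could therefore appear to splice more selectively. Spectral unmixing separates the colors but does nothing about where they were sampled.

Have the software label each object as soma or terminal, average each class within each animal, and compare neuron types within a class.

Then run larvae carrying the reciprocal color assignment, holding excitation wavelength, power and detector settings constant. Let R1 be red/green with B red, and R2 be green/red with B green. Calculate sqrt(R1 × R2) separately for somata and terminals to obtain the B:A reporter ratio. Separate calibration matters because overlying tissue can attenuate the colors unequally.

For each construct, also output log2[(B/A in terminals)/(B/A in somata)]. A color effect changes sign between constructs, whereas a shift tied to the exon retains it. Evidence for such shifts is limited to one gene, so use a two-sided test across animals.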